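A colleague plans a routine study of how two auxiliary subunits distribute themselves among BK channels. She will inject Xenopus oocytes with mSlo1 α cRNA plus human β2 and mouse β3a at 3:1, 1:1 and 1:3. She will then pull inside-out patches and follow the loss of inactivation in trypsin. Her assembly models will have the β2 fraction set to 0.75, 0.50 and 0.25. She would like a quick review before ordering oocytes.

The recordings are suitable, but the mixes and the fixed fractions need changing. Although mouse β3a populates channels well by itself, human β2 has roughly a sixfold advantage per unit of cRNA when they share an oocyte. All three of her groups would be dominated by β2. Her models would start from the wrong composition, and the fits might not converge.

She should keep β2:α at 1:1 by weight and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, using the same stocks and oocyte batch throughout.

Extra β3a offsets the bias without removing it, so the essential change is in the analysis. Each fixed fraction should become p = sQ2/(sQ2 + Q3), where p is the effective β2 fraction, Q2 and Q3 are the injected β2 and β3a amounts, and s is the β2 advantage. She should take digestion time constants from each subunit expressed alone, then fit each model to all four trypsin time courses with one shared s.

With those revisions, I recommend that she order the oocytes.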